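Measure nsp14 D90A/E92A before treating it as dead

In at least one purified preparation, SARS-CoV-2 nsp14 D90A/E92A mixed with nsp10 gives a signal in a continuous exonuclease assay. On duplex RNA with 2-aminopurine at the penultimate 3′ position, fluorescence lags and then rises, substantially more slowly than with wild type. Either subunit alone gives little or no signal. The usual approach treats this mutant as dead and blames any rise on contaminating RNase. That can mean discarding good protein or subtracting real activity as background.

This residual activity is disputed. Results differ between labs, for unknown reasons, so check your own preparation. In other hands, the mutant gives no detectable activity by continuous FRET or on gels, even with ample enzyme. The gel version is numbered D113A/E115A but apparently changes the same residues.

When the rise needs both subunits, the likely explanation is residual catalysis by the mutant complex. An ordinary contaminating RNase should also act when its preparation is assayed alone. However, trace wild-type nsp14, perhaps from shared purification equipment, also needs nsp10 and would give the same pattern.

By default, use a no-enzyme blank as your baseline and treat the mutant as a sample. One workable recipe uses about 10 µM reporter duplex, 0.01–0.1 µM nsp14 and tenfold excess nsp10 in 25 mM HEPES pH 7.5, 2 mM MgCl2, 1 mM TCEP, 10 mM KCl and 50 mM NaCl. Premix the subunits on ice for 5 minutes. Run the reaction at 30°C, exciting at 310 nm and reading at 380 nm.

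To check, run the blank, each separately purified subunit alone, mutant plus nsp10, and wild type plus nsp10 at matched concentrations. Read well past the wild-type plateau, making sure the blank stays flat. If either subunit alone rises about as much as the mutant mixture, suspect contamination and repurify it. If the mutant rises only with nsp10, report nsp10-dependent activity. Before crediting the mutant itself, repeat the assay with fresh protein from equipment never used for wild type.

A gel or FRET assay shows whether the activity extends to another readout, but cannot exclude wild-type carryover. The equivalent mutant enzyme from one related coronavirus retains some activity, especially with plenty of nsp14 or nsp10, while that from mouse hepatitis virus shows none by FRET. Measure again whenever you change the enzyme source, protein amounts, substrate or readout. Use the mutant as an inactive control only where its mixture with nsp10 tracks the blank, and report its activity as not detected under those conditions, with a detection limit from diluted wild type.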